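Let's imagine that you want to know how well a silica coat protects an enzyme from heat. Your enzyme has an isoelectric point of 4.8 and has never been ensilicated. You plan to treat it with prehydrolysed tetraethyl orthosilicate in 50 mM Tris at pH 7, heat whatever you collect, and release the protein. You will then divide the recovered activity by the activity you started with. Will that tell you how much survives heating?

It will only if the enzyme got into the powder. Otherwise, you could blame heat for protein that went through the filter. We know an acidic antigen can give practically no powder in Tris, whereas 50 mM glycine at pH 7.4 captures nearly all of it. Your enzyme might do likewise.

So try both buffers in 1 mL reactions, spin, wash, and assay both liquids, because a visible pellet doesn't prove capture. Use the buffer that leaves least behind, confirm that the released enzyme works, and only then compare heated with unheated powder.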